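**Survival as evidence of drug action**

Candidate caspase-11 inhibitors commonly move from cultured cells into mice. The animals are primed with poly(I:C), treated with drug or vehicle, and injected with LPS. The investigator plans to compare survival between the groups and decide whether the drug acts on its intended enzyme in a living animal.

Choose an LPS dose that kills primed mice even when they lack TLR4. A milder challenge is tempting because most *Casp11*−/− mice survive it, but below roughly 25 mg/kg, *Tlr4*−/− mice are protected too. Blocking either protein could then give the same curve.

Inject low-molecular-weight poly(I:C) at 10 mg/kg, wait seven hours, and inject LPS at 25 mg/kg in PBS, using the intraperitoneal route for both. Because that threshold was defined in a single C57BL/6 colony, confirm that your wild-type and *Tlr4*−/− animals succumb and that *Casp11*−/− animals fare better than wild type. Increase the dose if *Tlr4*−/− mice recover.

Test drug, vehicle and an inactive analog in wild-type and *Tlr4*−/− mice. Apply humane endpoints and watch past 48 hours, since losing TLR4 delays death. Rescue of the knockouts shows an action beyond TLR4 blockade, while binding or enzyme assays identify the target.

Even complete loss of caspase-11 saves only about one mouse in four here. Keep the dose, and enroll enough animals to detect a rescue of that size.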